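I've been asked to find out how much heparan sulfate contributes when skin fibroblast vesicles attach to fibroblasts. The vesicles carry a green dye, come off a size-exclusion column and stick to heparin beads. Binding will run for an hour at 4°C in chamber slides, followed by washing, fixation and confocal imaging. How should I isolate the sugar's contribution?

Most people would worry about counting swallowed vesicles as attached ones, but endocytosis essentially stops at 4°C.

What bothers me is how readily those beads suggest adding heparin and subtracting. That would define a molecule's role by one competitor, and whatever else a competitor touches gets booked to the intended target. Neuroscientists meet this with DL-AP5, a glutamate receptor blocker that also boosts an acid-sensing channel in mild acid, possibly hiding the protection it gives injured neurons.

Heparin is more sulfated than heparan sulfate and binds more partners, so it may interrupt other contacts. I could end up calling an obstacle a receptor. Indeed, with fibroblast vesicles that heparin blocks, removing heparan sulfate from either surface can raise binding 2- to 2.5-fold. The reason is unproven and labs disagree, so I must establish the direction myself.

I'll digest the cells with heparinases I and III, starting at 1.2 and 0.6 milliunits/mL for an hour at 37°C, and confirm removal by staining. Separately, I'll digest vesicles overnight at room temperature with half those concentrations, repurify them and match particle counts. Each arm gets a mock treatment. I'll set the gain on a digested pilot, aiming for linear detection from 0.1 to 5 times control.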